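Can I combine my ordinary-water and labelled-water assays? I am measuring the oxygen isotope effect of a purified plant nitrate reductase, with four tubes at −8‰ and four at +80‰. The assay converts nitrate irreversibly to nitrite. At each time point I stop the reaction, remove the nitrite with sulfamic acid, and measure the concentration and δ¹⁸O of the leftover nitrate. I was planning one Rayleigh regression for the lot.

Yes, combine them. Pooling becomes risky when the estimate depends on nitrite that is rapidly swapping oxygen with water, because errors in modelling that swap can make fitted isotope effects vary with the label. You are measuring leftover nitrate, which does not appreciably exchange under assay conditions, and your nitrite is removed without ever returning to that pool. The label therefore has no route into your measurement. Fit δ = δinitial − ε ln f across all eight tubes, where f is the fraction of nitrate remaining, and report ε with its confidence interval.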